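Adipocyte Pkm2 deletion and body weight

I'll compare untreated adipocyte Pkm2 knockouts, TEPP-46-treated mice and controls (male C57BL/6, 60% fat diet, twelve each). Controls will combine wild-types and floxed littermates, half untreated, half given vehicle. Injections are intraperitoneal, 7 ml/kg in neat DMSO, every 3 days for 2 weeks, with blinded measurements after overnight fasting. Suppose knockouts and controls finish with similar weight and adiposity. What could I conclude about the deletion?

A pooled control group works only if its subgroups are equivalent for the outcome being measured. Here, half the controls receive an injection that the knockouts never get, so the vehicle needs to be essentially inert.

At this dose it isn't. Neat DMSO at 7 ml/kg is about 7.7 g/kg, or roughly 280 µl in a 40 g mouse, given about five times. That is a substantial fraction of an acutely lethal dose and is likely to cause peritoneal irritation, reduced feeding and loss of weight and fat. The loxP sites are usually neutral, and differences between non-littermates are less predictable and probably smaller.

Similar final values therefore wouldn't show that the deletion has no effect. If DMSO lowered weight by 10%, as an illustration, the pooled control mean would fall by 5%. Knockouts that were really 5% leaner would then look normal, and the extra variation among controls would further obscure a difference.

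Compare knockouts with untreated floxed littermates, and TEPP-46 mice with vehicle-treated mice of the same genotype. Your current split leaves only about three untreated floxed animals, so increase that group to about twelve. Also switch to a tolerated formulation, such as an oral methylcellulose suspension. If knockouts still match their untreated littermates, with a narrow confidence interval, you can conclude that the deletion has little effect on weight or adiposity in these males on this diet.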